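IPOD-HR maps protein occupancy by recovering crosslinked DNA from a phenol-chloroform interphase. In at least one *Vibrio cholerae* strain, grown exponentially in rich medium and crosslinked without rifampicin, some extended, transcriptionally quiet regions are depleted relative to input. They score negative even before RNA polymerase subtraction. As a class, these domains are AT-richer than the rest of the genome and include horizontally acquired DNA. Many overlap known binding regions of the silencer H-NS. Positive domains are also quiet, but are GC-richer and enriched for metabolic genes. Calling only positive domains therefore misses a class of candidate silenced regions.

Bound H-NS is the likely explanation for many negative domains. That its complexes partition away from the interphase is unproven; quiet, AT-rich DNA could instead be recovered poorly regardless of H-NS.

By default, use the following workable approach.

1. Call extended domains of both signs, and keep the two classes separate.
2. Check negative domains, starting with known silenced islands, by plotting each replicate's signal before polymerase subtraction alongside input coverage and polymerase occupancy. If a region is reproducibly negative, well covered and low in polymerase, keep it as a candidate, although this does not prove that protein is bound. If it fails any of these conditions, do not infer binding from its negative score.
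3. Compare each class's AT content with the genome outside both classes, using 1,000 permutations of domain positions that preserve number and length and avoid the other class.
4. Where the data exist, compare both classes with silencer ChIP-seq and with polymerase occupancy after silencer deletion, keeping the wild-type boundaries. Inspect domains individually. Deleting *hns* raises polymerase occupancy in subsets of both classes while leaving it unchanged in the typical domain, so sign alone does not identify H-NS-dependent silencing.

Regions bound by the silencer Rok in *Bacillus subtilis* reportedly also score negative. In *Escherichia coli*, under a protocol that includes rifampicin, AT-rich acquired DNA reportedly forms positive domains instead. Even within *V. cholerae*, the signal varies with locus and treatment. In another strain, species or condition, call both signs even if some known silenced regions score positive, because the two classes can coexist. Name the bound protein only with independent evidence.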